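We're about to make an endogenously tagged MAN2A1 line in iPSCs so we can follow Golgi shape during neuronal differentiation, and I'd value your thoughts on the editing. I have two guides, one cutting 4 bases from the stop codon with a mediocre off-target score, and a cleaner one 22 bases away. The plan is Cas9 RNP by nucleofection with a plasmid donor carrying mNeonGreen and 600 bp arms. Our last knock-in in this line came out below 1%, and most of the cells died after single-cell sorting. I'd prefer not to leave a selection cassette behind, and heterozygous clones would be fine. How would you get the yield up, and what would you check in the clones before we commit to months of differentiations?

I'd use the guide cutting 4 bases away, with high-fidelity Cas9, and put most of the effort into survival. Insertion falls off with distance, and you can check off-targets afterwards. Keep the other guide as a fallback, or if the first has a close match in a coding exon.

Your arms are fine, and the C terminus is the right end for this type II protein. Add a short flexible linker and make sure the donor destroys the guide site.

- Nucleofect about a million cells at 60 to 70% confluence with 100 pmol RNP and 2 to 4 µg endotoxin-free donor. Confirm cutting by sequencing a no-donor control.
- Co-deliver a transient dominant-negative p53 plasmid, which usually improves both survival and yield.
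- Use CEPT or CloneR2 after nucleofection and sorting.
- Sort green cells in bulk after 7 to 10 days, using a 100 µm nozzle at low pressure. Expect a dim signal and gate against unedited cells.
- Let them recover, seed 500 to 1,000 per 10 cm dish and pick colonies. With this enrichment, even 0.5% is workable.

A DNA-PK inhibitor such as AZD7648 can raise yield further but increases large deletions, so I'd hold it in reserve. If the signal is too dim to sort, use a piggyBac-excisable selection cassette.

For each clone, check the following:

- Sequence both junctions from outside the arms, and the untagged allele, which often carries indels.
- Confirm one tag copy and no backbone by ddPCR, and sequence the top off-target sites.
- Look for a full-length fusion by blot, overlap with giantin and normal Golgi shape in every cell.
- Check pluripotency, mycoplasma, karyotype by SNP array (including 20q11.21) and TP53 sequence.

Bank two or three independent clones. While they're being validated, run a short differentiation on the sorted pool, because a heterozygous tag could prove too dim in neurons for live imaging, particularly in dendritic outposts.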